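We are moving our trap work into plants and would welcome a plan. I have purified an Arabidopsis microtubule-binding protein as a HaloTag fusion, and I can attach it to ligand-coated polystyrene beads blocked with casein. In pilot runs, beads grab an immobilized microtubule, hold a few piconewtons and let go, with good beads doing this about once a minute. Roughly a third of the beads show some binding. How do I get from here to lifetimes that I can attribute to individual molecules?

During incubation, molecules land on beads at random. Some react with the ligand, while others may simply stick to the casein and survive washing. An anchored molecule can bind again after each release. An adsorbed one probably comes off with the first pull, leaving a bead that scores once and then goes quiet. Counting those beads inflates the active fraction, and their events may be too short because either the bond or the anchor can fail.

1. Make a parallel batch lacking only the ligand. Block it, add the complete fusion, wash it and assay it exactly like the real batch. Include protein-free beads too, although neither they nor tag-only beads can expose adsorbed fusion protein.

2. Require two or more separate loaded events to call a bead active. If ligand-free beads meet that standard, improve the washes or require more. Tally single-event beads separately, retain them in the total and discard their lifetimes.

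3. Choose the search time T from the event rate k on repeating beads. The chance of missing a real molecule is exp(−kT)(1 + kT), so at one event per minute, six minutes brings it below 2%. Confirm microtubule contact throughout.

4. Lower the protein concentration until the active fraction f is around 0.1. Occupancy is λ = −ln(1 − f), and 1 − λexp(−λ)/f predicts that about 5% of active beads have several molecules. Repeat the calculation with single-event beads included as a cautious check.

5. Record tens of events per active bead, and use lifetimes only from beads that always let go in one step. Multistep beads remain in the active count. Compare their share with the prediction, which it can considerably exceed.

6. Confirm that ligand-free beads almost never pass, that activity climbs with concentration, and that beads agree on lifetimes.

This approach rests on qualitative controls with one actin-binding protein, so step 1 is your test of whether it transfers. It would not apply if pulling permanently altered your protein or rebinding were too slow to see. It also cannot tell a monomer from an oligomer that binds as a unit.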